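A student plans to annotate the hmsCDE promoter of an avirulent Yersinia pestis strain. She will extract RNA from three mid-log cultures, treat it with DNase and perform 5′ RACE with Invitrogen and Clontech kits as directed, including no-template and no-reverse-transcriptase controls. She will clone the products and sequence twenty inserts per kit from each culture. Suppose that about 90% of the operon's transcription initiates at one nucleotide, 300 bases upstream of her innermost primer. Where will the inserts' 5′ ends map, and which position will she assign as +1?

I need to work out whether anything between the cell and the clone could replace the dominant RNA end with another. Extraction can admit RNases, and heating after DNase treatment can cleave RNA if magnesium is left unchelated. With ordinary handling, that damage should be limited and scattered. Cellular processing or a strong reverse-transcriptase stop could give a repeated downstream end, and PCR and cloning favour shorter products. To win, however, one such product would have to outnumber the end supplied by 90% of initiation. Three hundred bases is an easy distance to copy, and nothing given suggests such extensive processing. Her negative controls wouldn't reveal it, and both kits would report a processed end, but that doesn't make it likely.

Then I consider how the ends are captured. The standard Invitrogen system tails the cDNA with dC, so the bacterial 5′ triphosphate is no obstacle. Clontech template switching favours capped RNA but also works on uncapped RNA, with random or gene-specific priming as appropriate for transcripts lacking poly(A). Neither depends on ligation to a monophosphate, which would select for processed ends. RNase treatment comes after copying, and column cleanup retains cDNA of this length.

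Both methods do add bases, which appear as G residues before the transcript sequence. If the genome also has G at that junction, the boundary may be ambiguous by a base or two. That calls for careful trimming and alignment, but would not move the cluster to a different site.

I expect most of the roughly 120 inserts to map to the same nucleotide, 300 bases upstream of the innermost primer, across both kits and all three cultures. The share need not be exactly 90%, and the rest will mostly be scattered shorter ends or minor starts. She will assign that dominant nucleotide as +1, correctly identifying the main start site.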